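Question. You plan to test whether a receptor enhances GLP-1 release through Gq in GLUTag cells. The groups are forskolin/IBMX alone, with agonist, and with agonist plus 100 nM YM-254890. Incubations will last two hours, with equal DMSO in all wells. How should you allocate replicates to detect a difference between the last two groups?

Model answer. Solvent effects are an obvious concern, but DMSO is matched. More serious is that one drug-induced difference stands for one pathway, although a drug can also act on other sources of the signal. An inhibitor of one route to amyloid clusters, for example, also inactivates clusters made another way, exaggerating its route's importance.

Here the other source is forskolin/IBMX-evoked release, which YM itself suppresses in these cells, even at 100 nM. More replicates would only make a misleading drop more convincing.

Change the stimulus to 300 nM PMA, a phorbol ester whose effect YM spares. Pilot basal, PMA and PMA-plus-agonist conditions, each with and without YM, in receptor-expressing and control cells. If the boost is detectable, calculate it within each treatment group, and use its variation between days to set the number of independent experiments.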